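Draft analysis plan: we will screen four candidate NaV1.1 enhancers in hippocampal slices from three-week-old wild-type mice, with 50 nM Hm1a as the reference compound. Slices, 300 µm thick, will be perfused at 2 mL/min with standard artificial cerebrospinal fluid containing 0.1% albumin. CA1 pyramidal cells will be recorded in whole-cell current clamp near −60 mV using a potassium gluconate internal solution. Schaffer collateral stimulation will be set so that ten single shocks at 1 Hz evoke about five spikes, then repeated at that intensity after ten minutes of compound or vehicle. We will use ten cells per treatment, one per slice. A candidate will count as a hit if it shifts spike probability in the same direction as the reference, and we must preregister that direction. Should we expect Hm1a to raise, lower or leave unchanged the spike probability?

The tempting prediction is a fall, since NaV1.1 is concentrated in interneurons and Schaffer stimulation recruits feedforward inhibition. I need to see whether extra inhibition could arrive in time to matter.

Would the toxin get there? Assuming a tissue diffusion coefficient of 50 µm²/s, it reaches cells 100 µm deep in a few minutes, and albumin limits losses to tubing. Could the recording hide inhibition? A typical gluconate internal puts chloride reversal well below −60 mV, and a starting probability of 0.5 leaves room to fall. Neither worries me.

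There is just as much room to rise, so I should consider what setting the stimulus to 50% does. It places the synaptic response right at spike threshold, where a shift of a millivolt or two either way can change many outcomes. Extra inhibition would count only if it arrived in the few milliseconds before the spike, whereas a lower threshold would count on every trial. I cannot assume that a toxin known for slowing inactivation leaves that threshold alone, but neither can I show from these facts that it moves.

Here the answer rests on limited experimental evidence rather than on argument. At 50 nM, Hm1a lowers spike threshold in juvenile wild-type CA1 pyramidal cells and increases their firing to single synaptic stimuli, despite intact inhibition. I would not extend that to other ages or to rapid trains.

I would therefore register an increase as the hit direction. With ten independent trials near 0.5, each cell's change has a sampling standard deviation of about 0.22, giving a standard error near 0.10 between groups of ten. The screen should thus detect rises of about 0.3, while weaker enhancers may escape. Score each rise against vehicle, since spike probability may drift during ten minutes of recording.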